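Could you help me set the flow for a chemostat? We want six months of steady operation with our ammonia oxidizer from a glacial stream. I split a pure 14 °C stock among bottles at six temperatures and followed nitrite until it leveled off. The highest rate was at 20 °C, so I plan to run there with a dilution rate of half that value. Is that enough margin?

It may not be. The initial rate at 20 °C could fade over generations, washing your culture out. First run at least three passages at 17, 20 and 23 °C alongside 14 °C controls, matching dilution and nitrite at each transfer. Two are insufficient, because slowing can continue afterward. Choose the fastest temperature where the slope of ln(nitrite) against time stays steady relative to the controls, and halve that settled rate. Evidence for such fading is limited to one strain, so yours may pass. Budget about a year if you also need cold-end rates.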